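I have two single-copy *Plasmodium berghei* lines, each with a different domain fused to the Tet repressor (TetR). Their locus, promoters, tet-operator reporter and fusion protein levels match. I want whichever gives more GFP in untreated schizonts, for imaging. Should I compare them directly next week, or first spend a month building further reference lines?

Compare them next week, though I paused over the fact that each reading comes from a two-part protein. One part can earn credit for the other's work, much as a ubiquitin carrier unable to carry anything can look active because its mere presence promotes a reaction. In *P. berghei*, TetR can drive a reporter by itself, so calling a domain active requires an excess over a matched TetR-only line.

You, however, are choosing the brighter line. TetR may supply much of either signal, but knowing its share couldn't reverse their order. Measure both at the same stage by flow cytometry, repeat in independent experiments, and take the one with higher mean fluorescence.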